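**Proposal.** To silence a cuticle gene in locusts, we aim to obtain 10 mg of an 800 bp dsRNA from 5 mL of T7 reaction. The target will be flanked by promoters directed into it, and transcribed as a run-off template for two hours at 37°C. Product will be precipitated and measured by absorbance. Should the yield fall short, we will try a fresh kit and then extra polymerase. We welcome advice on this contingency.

**Review.** Both fallbacks retain a design in which the two halves of the product are made head-on along a single template. When congestion limits a process, supplying more or fresher workers need not help, because the route is still shared.

In this reaction, polymerases making one strand probably impede those making the other. A shortfall is therefore likely even with excellent reagents. The authors could use up several kits and then wrongly decide that the cuticle sequence is difficult to transcribe.

The first contingency, or better still the starting plan, should be a new template. Giving each strand its own target copy, with the promoters pointing away from each other, raises in vitro yield about three- to sevenfold. From left to right, assemble three leftward terminators, the target, a leftward promoter, a spacer of about 225 bp, a rightward promoter, the target again in the same orientation, and three rightward terminators. Confirm that both copies survive cloning.

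Cut in the backbone, and pilot at 250 fmol per 20 µL. Apply DNase and RNase T1 before purifying, because terminators reduce apparent multimers only together with trimming. Long targets can also give shorter duplexes, so scale up from the pilot's full-length yield.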